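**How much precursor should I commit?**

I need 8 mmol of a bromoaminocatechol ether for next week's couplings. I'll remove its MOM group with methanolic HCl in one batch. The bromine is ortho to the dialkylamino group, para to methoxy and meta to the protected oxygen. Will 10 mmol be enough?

**Best answer**

Your budget depends on whether the treatment changes anything besides its target, because lookalike byproducts eat into real yield. Sequencing libraries suffer similarly when a primer generates false tags, possibly through unwanted copying by the enzyme.

For HCl to do that here, the bromine must be in a vulnerable position. When it is para to the new hydroxyl and ortho to the amine, it can be lost or replaced by chlorine, so one uses acetyl bromide in methanol and isolates the hydrobromide.

Yours is meta to the new hydroxyl and para to methoxy. That isomer tolerates methanolic HCl and deprotects in high yield. Keep your usual acid and commit the 10 mmol, which should leave a comfortable margin.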